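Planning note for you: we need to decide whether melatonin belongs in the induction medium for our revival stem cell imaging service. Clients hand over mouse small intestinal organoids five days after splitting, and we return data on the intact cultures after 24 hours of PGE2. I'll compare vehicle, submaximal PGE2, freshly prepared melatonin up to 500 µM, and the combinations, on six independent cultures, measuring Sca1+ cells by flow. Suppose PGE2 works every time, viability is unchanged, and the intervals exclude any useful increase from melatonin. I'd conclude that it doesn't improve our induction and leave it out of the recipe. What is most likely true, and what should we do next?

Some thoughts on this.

The first thing I would ask of a negative result is whether the assay had room to show an increase. PGE2 works every time and is submaximal, so neither unresponsive cultures nor a ceiling is a good explanation. Six independent cultures with intervals excluding a useful gain also deal with inadequate power.

Next I wonder whether the handling could hide something. Melatonin at 500 µM brings solvent with it, but a matched vehicle accounts for that, and unchanged viability argues against responders being killed. Fresh preparation makes degraded stock unlikely. Antioxidants in the medium supplements might make melatonin's radical scavenging redundant, but if this is your service medium, that redundancy is part of the answer you want. Dissociation for flow can damage surface epitopes and stress cells, yet the PGE2 response survives it, and a short digestion leaves little time to make new Sca1 protein.

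Splitting deserves more thought, because besides propagating organoids it wounds them and provokes a regenerative programme. Melatonin might behave differently in freshly broken fragments, or over several days. Your clients, however, supply established day five cultures for a 24 hour treatment, so a benefit that required fresh injury or longer exposure would not help this service. Sca1 alone does not prove revival stem cell function, but it is a reasonable measure for comparing induction recipes, and nothing here suggests a benefit that it would miss.

Most likely, then, melatonin adds nothing useful to PGE2 induction under your conditions, and I am fairly confident of that given the results you describe. Run the comparison as planned, on intact day five organoids in the service medium, and if it comes out this way, leave melatonin out and proceed with PGE2 alone. Record the conclusion as applying to that culture age and treatment window.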